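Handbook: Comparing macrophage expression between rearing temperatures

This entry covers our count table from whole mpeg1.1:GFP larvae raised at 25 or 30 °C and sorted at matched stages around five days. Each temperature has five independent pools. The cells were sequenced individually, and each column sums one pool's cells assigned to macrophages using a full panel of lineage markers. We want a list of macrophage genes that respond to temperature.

A hasty report would wrongly dismiss these columns as mixed populations. That concern applies when GFP and autofluorescence gates alone define a sample, because larval neutrophils, metaphocytes, dendritic-like cells and NK-like cells also transcribe *mpeg1.1*. Here, each cell's transcriptome established its identity before summation, so proceed normally.

1. Filter weakly expressed genes, which offer little power.
2. Normalize the counts, because sequencing depth and cell numbers differ.
3. Compare temperatures in edgeR or DESeq2 using pools as replicates, since they were raised independently.
4. Report macrophage changes with adjusted p-values to account for multiple testing.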